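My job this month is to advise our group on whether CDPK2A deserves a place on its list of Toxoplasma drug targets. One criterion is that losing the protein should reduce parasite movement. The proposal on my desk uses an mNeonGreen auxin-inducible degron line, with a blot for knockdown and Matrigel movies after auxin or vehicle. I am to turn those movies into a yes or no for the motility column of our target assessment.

A rushed answer could put "no" in that column for a kinase that does support gliding. At least one line with this tag on CDPK2A already glides less than its parent, and auxin takes it no lower. The blot would not warn me, because depletion works. Nor would plaque formation, competitive growth or ionophore-induced egress, which all still respond. The fluorescent protein probably weakens the kinase, though differences in line construction could also explain it. I don't have to settle that to plan the work.

First, I will obtain or build a degron line with an HA epitope. With that tag, baseline gliding matches the parent's, and I can expect auxin to remove about half of the moving fraction. I lose live imaging and the ability to check depletion cell by cell through fluorescence, but the assessment needs neither.

Second, I will immunoblot for HA in the line I actually use, beginning with 3 hours in 500 µM IAA.

Third, I will film that line and its untagged parent side by side in 3D Matrigel, each with vehicle and auxin, in at least three biological replicates. My measure will be the fraction moving, since speed would overlook the defect. I will keep the parent in any growth work too, because uninduced HA-tagged parasites make smaller plaques and are outcompeted by wild type.

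Fourth, I will fix the interpretation in advance. The line is usable if it matches the parent without auxin, or if auxin affects it more than the parent. If its baseline is low, I will say that the effect may be underestimated. A low start with no such response earns "inconclusive". For a fluorescent line that means rebuilding with HA, and for an HA line it means finding an independent perturbation.

CDPK2A stays on our list for now, and I will fill in the motility column from the HA line and its parent.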